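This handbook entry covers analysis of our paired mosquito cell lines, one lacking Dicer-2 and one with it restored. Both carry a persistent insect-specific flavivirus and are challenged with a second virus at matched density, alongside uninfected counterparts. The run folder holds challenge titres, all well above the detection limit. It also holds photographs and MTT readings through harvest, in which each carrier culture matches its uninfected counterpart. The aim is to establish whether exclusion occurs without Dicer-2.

1. Read the health records first, because infection can injure cells lacking RNA interference and so imitate exclusion. Here both lines remain healthy through harvest, so the ordinary comparison applies.
2. Calculate log10(challenge-only titre / carrier titre) for each line and replicate, so that each line has its own baseline.
3. Compare the means with confidence intervals, since exclusion may persist but weaken.
4. If the deficient line clearly suppresses the challenger, report that exclusion in these cultures can occur without Dicer-2. No further damage controls are needed.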